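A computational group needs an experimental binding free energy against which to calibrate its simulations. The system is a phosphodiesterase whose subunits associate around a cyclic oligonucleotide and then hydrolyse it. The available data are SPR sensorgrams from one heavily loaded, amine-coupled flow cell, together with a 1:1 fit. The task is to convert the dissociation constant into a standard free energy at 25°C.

Remeasure at successively lower protein densities, and convert the KD only once it has levelled off and matches that of a non-cleavable analogue. The reason follows from how ligand leaves the surface.

Let B be bound ligand, P free sites, C the injected concentration and f the fraction of B in active oligomers. If products escape quickly,

dB/dt = kon × C × P − koff × B − f × kcat × B.

Both loss terms are proportional to B, so the fit merges them:

KD,app ≈ (koff + f × kcat)/kon = KD × (1 + f × kcat/koff).

Since ΔG° = RT ln(KD/1 M), the energy is too positive by RT ln(1 + f × kcat/koff). When koff is small, even slow hydrolysis dominates, and each factor of ten costs about 1.4 kcal/mol.

Separating the subunits drives f towards zero, which produces the plateau. The analogue removes kcat, so its KD should be constant across the same surfaces. This model is rough and little tested, so check both predictions on about six densities. If the signal vanishes before the plateau, supply an upper bound.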